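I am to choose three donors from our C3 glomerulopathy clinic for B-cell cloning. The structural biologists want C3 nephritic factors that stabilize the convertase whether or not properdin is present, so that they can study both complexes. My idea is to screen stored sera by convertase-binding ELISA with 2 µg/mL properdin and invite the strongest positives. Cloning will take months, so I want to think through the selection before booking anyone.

That screen could cost us months on the wrong donors. Sera that stabilize only with properdin blocked mostly stay positive at 2 µg/mL. Properdin weakens their binding, maybe by competing for the same surface, but at this dose leaves enough to detect. Whole-serum testing alone would not finish the job either, since it cannot separate dependent from independent activity.

I will mix each candidate serum 1:1 with normal serum and run the two-step rabbit erythrocyte hemolytic assay, with and without Salp20 at 6.25 µg/mL of undiluted serum. Readings will be at 30 and 40 minutes with properdin active and 50 and 60 with it blocked, relative to the corresponding normal pool. Both cutoffs will be the respective healthy donor mean plus three standard deviations, with outliers removed.

For supporting evidence, I can titrate properdin from zero to 4 µg/mL in the ELISA beside typed reference sera, looking for the shallower decline of independent antibodies. I will invite only donors whose serum clears the hemolytic cutoff in both conditions.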